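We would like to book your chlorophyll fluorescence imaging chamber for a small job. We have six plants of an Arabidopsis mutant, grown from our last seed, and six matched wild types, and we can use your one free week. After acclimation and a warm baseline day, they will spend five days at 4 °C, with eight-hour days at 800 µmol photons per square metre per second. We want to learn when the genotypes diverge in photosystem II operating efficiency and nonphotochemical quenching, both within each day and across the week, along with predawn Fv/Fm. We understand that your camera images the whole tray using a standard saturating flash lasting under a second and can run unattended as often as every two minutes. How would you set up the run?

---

Two-minute imaging is tempting with irreplaceable plants, so let's see what it delivers to them. Assuming 6,000 µmol per square metre per second for 0.8 seconds, each flash adds about 5% to the light received in that interval. That makes bulk heating or total dose a weak objection.

But it also means 1,200 daytime flashes over five days, or 3,600 running around the clock. Each sends a burst of electrons toward photosystem I while cold carbon fixation can accept very few. I know from general plant physiology that photosystem I is vulnerable during chilling and takes days to replace, and that photosystem II repair also slows. A loss of just 0.03% per daytime flash would accumulate to about 30%. Bright background light may protect photosystem I by keeping it oxidized, but your mutant could lack that protection.

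Would the wild types control for this? Only if both genotypes were equally sensitive. Otherwise the measurement could bring forward the very divergence you want to date, and whole-tray flashing leaves no unflashed plants to reveal it. That is only a risk, but what would we gain by taking it? Quenching changes within minutes after dawn, whereas damage and acclimation develop over hours, so most of those images would be redundant.

Then there is what carries over each night. At 4 °C, sixteen dark hours may not relax all the quenching. If Fm falls from 1 to 0.6 and daytime Fm′ is 0.3, NPQ reads 1.0 against that morning's reference but 2.3 against the original. The more persistently quenched genotype could appear less quenched. I would therefore calculate NPQ against each plant's warm, dark-adapted Fm at unchanged camera settings, reading it as total quenching, including photoinhibition.

I'm fairly confident that sparse sampling will answer your question. On the baseline day and every cold day, let's flash once before dawn, then at ten minutes, thirty minutes, two, four and six hours, and just before dusk. That makes 35 flashes in the cold, with the nights otherwise undisturbed.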